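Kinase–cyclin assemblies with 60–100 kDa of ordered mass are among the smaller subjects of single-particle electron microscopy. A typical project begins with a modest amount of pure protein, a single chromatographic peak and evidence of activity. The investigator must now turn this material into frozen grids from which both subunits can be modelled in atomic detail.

Good behaviour in solution says little about behaviour in a thin film. These particles can show extreme preferred orientation, leaving the reconstruction elongated even in excellent ice. Stage tilt gives partial relief at the price of thicker effective ice, and detergents often multiply protein consumption.

When the target or a relative is known to be biased, use a peptide additive from the outset. A suitable one has 21 residues, five of them lysines, and resembles the amino-terminal region of cyclin B1. Add it on ice at 200 µM to protein at 0.4 mg/mL, about a 50-fold molar excess, then plunge on plasma-cleaned holey gold grids. Maps near 2.3 Å can be attainable this way.

Always verify the outcome in three dimensions before a long run. Process at least 500 movies alongside an additive-free control, looking for well-spread views, more uniform directional resolution and density without streaks. This check is essential because the practice rests on little evidence and the best dose is unknown. Inspect substrate grooves for bound peptide, and omit the additive wherever views are already adequate.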